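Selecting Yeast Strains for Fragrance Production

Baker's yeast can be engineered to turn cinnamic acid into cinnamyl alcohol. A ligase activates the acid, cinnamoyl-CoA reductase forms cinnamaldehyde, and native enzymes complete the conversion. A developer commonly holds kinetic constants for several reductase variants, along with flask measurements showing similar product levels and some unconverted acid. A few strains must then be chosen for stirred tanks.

A shortlist of the quickest reductases could omit the best tank strain. Cinnamaldehyde harms yeast when formed faster than it is removed, which can itself leave acid unconverted, and low-flux flasks may conceal this. Order the variants by v = kcat × S/(Km + S) across likely substrate concentrations. Then test the parent, the leading flask producer, the least active variant that preserves growth and flask titer, and one bridging the widest activity interval. Leftover acid should disqualify none of them. A benefit from slowness is only a possibility until replicated tank runs confirm it.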